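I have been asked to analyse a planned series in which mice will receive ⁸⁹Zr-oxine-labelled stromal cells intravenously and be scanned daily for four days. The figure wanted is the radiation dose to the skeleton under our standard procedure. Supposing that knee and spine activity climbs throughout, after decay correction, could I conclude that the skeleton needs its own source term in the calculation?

My first thought is that this is a long-lived label with days in which to leave its carrier. That misleads whenever signal is taken to locate the carrier. Dying cells shed zirconium into blood and then bone, inflating apparent homing, which is why tracking studies need deferoxamine before injection and throughout imaging.

That may well happen here, but I am being asked where the decays occur. Zirconium irradiates the skeleton whether or not a cell still holds it, and chelating would change the exposure I am meant to estimate.

So yes, I could. I'll keep the standard procedure, integrate the actual skeletal activity over time, and report it as dose.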